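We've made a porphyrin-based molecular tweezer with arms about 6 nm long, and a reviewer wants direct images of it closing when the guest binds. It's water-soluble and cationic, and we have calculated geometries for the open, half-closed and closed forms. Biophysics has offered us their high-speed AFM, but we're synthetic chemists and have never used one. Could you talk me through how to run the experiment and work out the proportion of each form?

I wouldn't rely on high-speed AFM for those proportions. Its tip radius is typically a few nanometres, comparable to your arms, so half-closed and closed forms will probably look alike. Free arms move far faster than a frame, while sticking a cationic tweezer to negatively charged mica can shift its equilibrium. You might distinguish wide open from closed, so I'd try a day of imaging and measure populations in solution.

First, simulate images from your geometries in BioAFMviewer, using tip radii of 1, 2 and 5 nm. If the forms merge at 2 nm, skip the experiment and show the reviewer why.

Otherwise, ask an experienced operator to run it. Put 2 µl of roughly 10 nM tweezer on freshly cleaved mica for five minutes, rinse, and image in dilute buffer. Adjust the concentration until molecules are well separated. Start with an 80 nm field, 0.5 nm pixels, two frames per second, a 1 nm free amplitude and a 90% setpoint. Compare tweezer alone, tweezer premixed with saturating guest, and guest alone, ideally with the same tip. Keep guest in the imaging buffer so the complex stays bound.

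Measure height and length for a few hundred molecules per condition across three preparations. Classify them blind against the simulations, counting each once and reporting ambiguous ones separately. These are surface populations, and an intermediate shape could simply be a tilted molecule.

In solution, a UV-visible or NMR titration gives the bound fraction, though binding alone doesn't prove closure. SAXS tests the shape change and can be fitted to mixtures of your geometries. If you can insert copper into one porphyrin per arm, DEER on frozen solutions gives distance distributions over roughly 2 to 5 nm, with nitroxide labels reaching further. Include the half-closed form only if two states won't fit. Should the reviewer insist on pictures, approach a low-temperature STM group with electrospray deposition.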